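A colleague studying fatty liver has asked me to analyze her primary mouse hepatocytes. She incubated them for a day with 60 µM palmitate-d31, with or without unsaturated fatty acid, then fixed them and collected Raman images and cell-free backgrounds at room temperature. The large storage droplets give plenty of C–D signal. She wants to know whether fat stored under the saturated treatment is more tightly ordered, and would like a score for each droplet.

Her question requires a scale that reaches ordered chains. I could easily make palmitic acid-d31/oleic acid standards, but palmitate-loaded droplets can have a narrow, low-wavenumber band that those blends do not reproduce. Adjusting the proportions is unlikely to rescue them, since the oily blends are disordered and the others seem to mix incompletely. I would still get a best-fitting ratio, attached to the wrong shape.

I'll use the phospholipid DPPC-d62 as my ordered endpoint and loosen it with DOPC. That series spans nearly everything expected in fixed HeLa cells, where palmitate-loaded droplets look like almost undiluted DPPC-d62. The support is mostly spectral overlay, and hepatocytes may process palmitate differently, so I must revalidate it.

First comes the bench work. I'll prepare chloroform solutions with x, the DOPC/DPPC-d62 ratio, running from 0 to 8 in increments of 0.5. Once they have dried on calcium fluoride, I'll sample roughly ten points on each at room temperature on her microscope. I proceed only if the points agree and the series matches droplet shapes from both treatments, with tolerances taken from replicates.

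Next I'll keep 2000–2300 cm⁻¹, take out the slope and normalize each reference. A piecewise cubic Hermite regression on x at each wavenumber ν, with knots at 0, 2, 4, 6 and 8, provides y(x). Her spectra then get fitted by least squares as αy(x) + βb + γν + δ, with b her background, α and β at least zero, and faint pixels left out. Each droplet's score will be its median x.

Last come the residuals, especially for scores of zero. A peak lower in wavenumber than pure DPPC-d62 means that droplet is beyond my scale, and I'll label it so. She doesn't need the optional simulations for gauche/trans ratios. I should tell her that lower scores mean more order, that differences among high scores mean little, and that the score measures neither phospholipid content nor viscosity.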